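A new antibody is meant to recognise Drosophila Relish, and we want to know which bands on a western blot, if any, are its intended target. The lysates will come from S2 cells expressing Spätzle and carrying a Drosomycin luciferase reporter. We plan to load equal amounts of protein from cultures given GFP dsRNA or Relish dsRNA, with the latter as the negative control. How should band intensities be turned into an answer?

Start with what makes a band. After background subtraction and correction for loading, its intensity is I = aR + C, where R is the amount of Relish at that position, a is the signal per unit of Relish, and C is binding to other proteins.

If knockdown leaves a fraction f of the Relish and C stays constant, the intensity becomes afR + C. The difference between lanes is therefore a(1 − f)R. A Relish band fades, while a purely cross-reacting band remains.

Relish dsRNA can fail as a negative control when its job is to leave a Toll response untouched. In one S2 stock at least, it lowers Spätzle-induced Drosomycin reporter activity although Imd dsRNA does not. Laboratories differ on this, so anyone reading that reporter should test their own cells, defaulting to Imd dsRNA to spare it and MyD88 dsRNA to block it.

Here, though, the measurement is antibody binding, and luciferase activity appears nowhere in the equation. The dsRNA only has to deplete Relish. Keep it as the negative control, image within the linear range, and assign to Relish the bands of expected size that fade.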